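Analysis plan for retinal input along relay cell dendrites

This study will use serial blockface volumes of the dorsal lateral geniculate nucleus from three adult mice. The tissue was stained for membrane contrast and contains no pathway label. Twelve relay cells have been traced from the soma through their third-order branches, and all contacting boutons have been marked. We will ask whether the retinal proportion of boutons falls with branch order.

Size and mitochondrial pallor will not establish retinal identity, because interneuron dendritic terminals (F2 boutons) can share both. Their concentration on particular branches could create a false gradient.

Mitochondria will be categorized across serial sections as pale, dark, ambiguous or absent, irrespective of bouton volume. Boutons without them will remain in the total, N, and their axons will be inspected.

The decisive test will be a full surface examination of pale and ambiguous boutons. Those both receiving and making synapses will be designated F2. Remaining candidates will be traced and classed as interneuronal (parent dendrite with presynaptic sites), putatively retinal (axon with consistently pale mitochondria, R) or unresolved (U). Triads will be reviewed for apparent synapses between retinal boutons, whose recipients are probably F2.

We will report R/N to (R+U)/N by branch order, separately for X-like and Y-like dendrites, alongside pale F2 counts. These bounds represent only classification uncertainty.

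Because evidence is sparse and inconsistent between laboratories, we will apply no external correction and will measure the resemblance locally through blind scoring of confirmed interneuron terminals.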